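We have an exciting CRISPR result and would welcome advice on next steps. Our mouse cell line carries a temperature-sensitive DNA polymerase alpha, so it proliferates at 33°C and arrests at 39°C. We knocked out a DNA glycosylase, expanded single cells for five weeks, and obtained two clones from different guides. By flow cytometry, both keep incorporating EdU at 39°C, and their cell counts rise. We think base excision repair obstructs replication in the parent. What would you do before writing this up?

My first experiment would be a western for the mutant polymerase. Five weeks of expansion gave cells with a more stable or more plentiful enzyme a chance to take over, and defective replication may help create such variants. Different guides address off-target cutting, but both clones underwent the same selection.

Culture those two clones, the parent and a wild-type counterpart at 33°C. Move them to 39°C long enough to deplete the parent's polymerase, and compare bands against a loading control. If the clones keep their polymerase, that alone could explain the EdU signal. Report it and withhold the repair model.

Next, re-express the glycosylase and sequence the polymerase gene, because the knockout could also affect abundance directly. Disrupt a second gene dedicated to the same repair route too. Your model becomes reasonable if polymerase stays depleted, fresh knockouts agree, and re-expression restores arrest. If the parent's enzyme never declines, the genetics must carry the argument.

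The evidence behind this precaution is limited and comes from yeast, where suppressors were inferred rather than mapped. Their frequency is unknown, so test your own clones.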